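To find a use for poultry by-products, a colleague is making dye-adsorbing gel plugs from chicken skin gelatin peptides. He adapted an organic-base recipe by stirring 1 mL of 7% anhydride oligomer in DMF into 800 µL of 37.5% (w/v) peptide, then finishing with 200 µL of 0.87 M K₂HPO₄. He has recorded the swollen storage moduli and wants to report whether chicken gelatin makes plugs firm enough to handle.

Those readings may understate what the material can do. When concentrated phosphate hits gelatin peptides, a white solid separates and only gradually mixes back in. Because he added the base to a mixture already containing cross-linker, the plugs may have begun setting unevenly, which lowers stiffness.

He should repeat the preparation with the same volumes in a different order. The peptide and all of the phosphate go together first and are mixed thoroughly for at least half a minute, until every trace of cloudiness has gone. The oligomer follows, with a 5 s vortex and prompt moulding. Reducing the base to prevent clouding would leave fewer amines available to react. A spare plug, timed from oligomer addition, will show when to demould, as gelation is about three times slower than with organic base.

The risk from his original order is inferred rather than directly demonstrated, and chicken peptides may behave differently. He should verify that his premix clears, then compare washed plugs with organic-base controls for swollen modulus, water content and salt-corrected dry mass before reporting.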